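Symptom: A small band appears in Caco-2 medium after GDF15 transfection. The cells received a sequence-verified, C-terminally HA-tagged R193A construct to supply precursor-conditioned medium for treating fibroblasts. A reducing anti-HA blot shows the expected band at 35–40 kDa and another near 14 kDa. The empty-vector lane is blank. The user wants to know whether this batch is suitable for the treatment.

Treat the batch as a mixture, and validate the mutant in each producer line before use. Destroying the canonical site does not stop Caco-2 from releasing mature-sized GDF15. Blot reduced medium from vector, wild type and mutant beside an SW480 set, comparing mature/(mature + precursor) within each line. Check the complete precursor for other motifs with two residues between two arginines. Cutting at 209–212 would mimic the normal product, but this explanation is untested, so try a double mutant and confirm its secretion. Use only medium with negligible mature protein.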